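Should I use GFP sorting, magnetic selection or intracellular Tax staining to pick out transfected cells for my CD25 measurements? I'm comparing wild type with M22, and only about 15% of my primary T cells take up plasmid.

I'd use intracellular Tax staining plus cotransfected GFP, because it lets you compare CD25 at matched wild-type and M22 expression, and 15% is plenty for gating. NF-κB activity can stabilize Tax, so NF-κB-defective M22 may be dim enough for a Tax gate alone to miss many transfected cells. This varies between systems, so check it in your GFP-positive cells.

1. At 24 to 48 hours, stain with a fixable viability dye and anti-CD25.
2. Prefix with 2% formaldehyde to retain GFP, fix and permeabilize with a transcription factor buffer kit, then stain for Tax (Lt-4 is the usual antibody), checking that both variants are detected.
3. Set gates on empty-vector cells and collect about 5,000 live Tax-positive events.
4. Compare CD25 frequency and median intensity within matched Tax bins. If levels barely overlap, use less wild-type plasmid, keeping total DNA constant.

If you preactivate the cells, rest them first so that background CD25 falls.

GFP sorting is better if you need live cells afterward, and simply gating on GFP helps if Tax staining is weak, though it won't match Tax levels. Magnetic selection suits bulk assays, but needs a coexpressed surface marker.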